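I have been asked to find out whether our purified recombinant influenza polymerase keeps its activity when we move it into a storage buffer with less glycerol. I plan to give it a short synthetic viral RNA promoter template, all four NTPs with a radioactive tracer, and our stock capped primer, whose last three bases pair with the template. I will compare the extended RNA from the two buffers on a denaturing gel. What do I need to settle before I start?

The three-base overlap makes me pause, because I know of a case where it ruins a reaction like this. With recombinant tilapia lake virus polymerase on its segment 9 promoter, an uncapped three-match primer extends weakly in ATP and UTP and yields no detectable product in the complete mix. A two-match primer works in both. The probable explanation, though it has not been demonstrated, is that the longer overlap seats badly and loses out to CTP. With that enzyme I would shorten the overlap, and with an unfamiliar one I would compare both overlaps in partial and complete mixes.

But my enzyme is influenza polymerase, and my primer is capped. This polymerase holds its template one position further into the active site, and it uses capped primers with two or three matches equally well. I have no reason to redesign anything, so I can get on with the buffer comparison.

First, I will split one preparation and exchange half into each buffer, so that both halves get the same handling. I will store them together for the same length of time.

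Second, I will measure the protein concentrations after storage and use equal amounts of enzyme. I will also match the final glycerol concentration in the reactions, so that carry-over cannot masquerade as a storage effect.

Third, I will make one master mix of template, primer, NTPs and tracer. I will set up replicates for each buffer, along with no-enzyme and no-primer controls.

Fourth, I will stop samples at several times, so that I can compare them while product is still accumulating.

Finally, I will run them on one gel, subtract the background and compare total extended product. I will use the stock primer as it is, and recommend the new buffer if activity holds up within the scatter of the replicates.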